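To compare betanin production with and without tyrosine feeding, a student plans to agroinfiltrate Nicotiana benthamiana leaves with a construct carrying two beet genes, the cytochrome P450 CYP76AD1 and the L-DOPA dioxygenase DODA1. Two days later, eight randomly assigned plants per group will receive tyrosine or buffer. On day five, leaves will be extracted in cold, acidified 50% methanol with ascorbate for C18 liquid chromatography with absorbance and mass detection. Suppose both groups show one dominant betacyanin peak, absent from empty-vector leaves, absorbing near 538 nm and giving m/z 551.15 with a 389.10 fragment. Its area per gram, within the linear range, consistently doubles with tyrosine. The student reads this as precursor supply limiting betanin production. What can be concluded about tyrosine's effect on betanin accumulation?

I need two things to hold here: tyrosine must really increase the compound in this peak, and that compound must be betanin.

The increase looks secure. Plants are randomised, eight per group, with a buffer control, and the doubling is consistent and within the linear range. Cold, acidified extraction with ascorbate limits degradation in both groups, and the empty-vector leaves tie the pigment to the construct. Tyrosine could act partly through expression or pigment stability, but it is the pathway's direct substrate, so precursor limitation is a reasonable interpretation.

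For identity, absorbance near 538 nm indicates a betacyanin, and 551.15 falling to 389.10 indicates loss of a hexose, leaving betanidin or its epimer. Betanin is more specific than that, being betanidin 5-O-glucoside. What puts the sugar at that position? CYP76AD1 supplies L-DOPA and cyclo-DOPA, DODA1 supplies betalamic acid, and condensation is spontaneous. Neither enzyme transfers a sugar. That step must come from the host, so the beet origin of the genes is no guarantee of the beet product.

A host enzyme could glucosylate the 5-hydroxyl, giving betanin, or the 6-hydroxyl, giving gomphrenin I. These have the same mass, the same main fragment and very similar absorbance. Isobetanin also matches, although I would expect it as a minor companion. Betanin is quite plausible, but one dominant peak only suggests that one product is favoured. C18 retention can distinguish these isomers, yet no comparison with a reference is described. This matters because, if the peak is gomphrenin, the doubling is not a measurement of betanin at all.

My reading is that tyrosine feeding doubles the accumulation of a betanidin hexoside, consistent with precursor supply limiting that pigment, while its effect on betanin specifically is not yet established. Before using that name, I would co-inject an existing extract with authentic betanin or red beet extract, on a gradient that resolves the isomers. If the peak coelutes with betanin, the student can report that betanin doubled without repeating the feeding.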